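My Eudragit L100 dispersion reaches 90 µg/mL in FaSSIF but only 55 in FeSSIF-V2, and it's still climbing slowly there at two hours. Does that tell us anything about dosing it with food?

Not much yet, because the gap probably reflects the pH of the media. Eudragit L100 starts dissolving at about pH 6, so it dissolves readily in FaSSIF at 6.5 but only slowly in FeSSIF-V2 at 5.8. The continuing climb fits slow release, so 55 µg/mL isn't a solubility ceiling.

It does flag possible delayed absorption with food, since the fed upper intestine can sit below that threshold, down to about pH 5 in cynomolgus monkeys. Total exposure may still hold up, because pH rises further down and the extra bile helps dissolve lipophilic drugs. The risk is greatest if your drug is absorbed mainly in the upper intestine or crystallizes inside the wet particles, which higher pH later may not rescue.

I'd run FeSSIF-V2 adjusted to pH 6.5 alongside FaSSIF adjusted to 5.8, with the same dose, for five hours. If the ranking follows pH, the polymer is responsible. Include FeSSIF-V2 at 5.0 and 5.5, since 5.8 alone can overstate fed release. Staying near or below crystalline solubility in those media warns of lower, later exposure, though it can't tell you how much. Then try a more realistic sequence, with an hour or two at 5.0 to 5.5 before raising it to 6.8. Prompt release suggests mainly a delay, while poor recovery calls for checking the solids for crystals. Measure the final pH too, as the polymer can pull it down, and remember that these concentrations include drug held in micelles, so they overstate free drug.

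If you need release at fed pH, try Eudragit L100-55 or HPMCAS-L, which dissolve from about 5.5. Base any dosing advice on a fed and fasted crossover study.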